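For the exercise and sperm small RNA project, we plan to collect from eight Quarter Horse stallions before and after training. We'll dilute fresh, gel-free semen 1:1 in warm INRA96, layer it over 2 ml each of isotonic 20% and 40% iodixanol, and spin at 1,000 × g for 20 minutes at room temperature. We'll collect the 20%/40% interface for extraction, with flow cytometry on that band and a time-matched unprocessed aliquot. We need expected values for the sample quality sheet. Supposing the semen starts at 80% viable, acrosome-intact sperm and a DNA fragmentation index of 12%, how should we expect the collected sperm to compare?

It is tempting for us to write down the improvement expected from a sperm gradient, with viability near 90% and fragmentation halved. But that expectation belongs to silica colloids spun at around 300 × g, where we would harvest the pellet and discard the poorer cells held up above it. Here we are keeping an interface, so we need to work out what actually fails to end up there.

Our 20% iodixanol should have a density near 1.11 g/ml, and the 40% near 1.21. Intact stallion sperm should be denser than the first and lighter than the second, whether or not their DNA is fragmented. Twenty minutes at 1,000 × g through just 2 ml gives even slow, immotile cells time to arrive. The lower layer therefore acts mostly as a cushion. Seminal plasma, free droplets and light debris stay above, which helps the RNA work but does not alter percentages within a sperm gate.

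Could dead sperm separate anyway? Iodixanol can enter cells with broken membranes and change their buoyancy, so some might sink past the band, while a few light, abnormal cells stay high. That could gain us several points, but we cannot count on it. Even losing a quarter of the damaged cells and none of the good ones would only take us from 80% to 84%.

We should also consider damage from processing. Stallion sperm suffer when packed hard against a tube bottom, but the cushion prevents that, and isotonic layers, INRA96 and room temperature leave little reason for osmotic injury or cold shock. Deterioration from simply waiting will also appear in our time-matched aliquot.

We will enter about 80% viable, acrosome-intact sperm and a fragmentation index of about 12%, essentially unchanged from the unprocessed sample, and describe the fraction as washed, largely unselected sperm. We are fairly confident there will be no substantial enrichment, although individual ejaculates may move a few points either way.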